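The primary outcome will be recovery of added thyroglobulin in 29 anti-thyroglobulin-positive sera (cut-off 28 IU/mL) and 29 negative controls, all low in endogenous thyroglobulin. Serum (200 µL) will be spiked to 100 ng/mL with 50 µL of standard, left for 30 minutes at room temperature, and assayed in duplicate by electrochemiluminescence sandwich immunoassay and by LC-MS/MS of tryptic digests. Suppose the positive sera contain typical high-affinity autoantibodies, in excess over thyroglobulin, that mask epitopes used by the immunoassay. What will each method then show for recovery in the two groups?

The immunoassay will show reduced recovery in the antibody-positive sera and close to 100% in the negative controls. LC-MS/MS will show close to 100%, or about 100 ng/mL, in both groups.

A sandwich assay gives a signal only when both reagent antibodies bind thyroglobulin, so molecules with masked epitopes go uncounted. The shortfall will vary between sera with antibody concentration and specificity. Denaturation and tryptic digestion destroy the complexes and release the measured peptides whether or not the thyroglobulin was bound.

The 30-minute incubation would hide this difference only if few complexes had formed by the time of assay. Thyroglobulin at 100 ng/mL is about 0.15 nM, and with antibody in excess, the antibody concentration sets the binding rate. Taking roughly 10 nM binding sites and typical association constants of 10⁵ to 10⁶ per molar per second gives half-times of about one to twelve minutes. Sera with less antibody may fall short of equilibrium, slightly understating their interference, but binding continues while samples await measurement, and the group difference will remain clear. Thirty minutes is adequate for this comparison.

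Low immunoassay recovery confined to the positive group, with full LC-MS/MS recovery from the same samples, will therefore be read as autoantibody interference causing falsely low immunoassay results.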